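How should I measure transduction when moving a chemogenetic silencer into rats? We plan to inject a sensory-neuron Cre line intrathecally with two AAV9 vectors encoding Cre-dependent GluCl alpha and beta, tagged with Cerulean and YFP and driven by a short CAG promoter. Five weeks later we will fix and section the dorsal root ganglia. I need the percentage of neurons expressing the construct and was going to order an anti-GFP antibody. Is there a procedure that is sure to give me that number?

No procedure is guaranteed in rats, but you can prepare for the likely difficulty. In Nav1.8-Cre mice, this vector pair stains so weakly in fixed ganglia that neurons are hard to classify, although the channels work. That experience comes from one anti-GFP protocol, so treat it as something to check for in your animals.

Most importantly, test the antibody before committing your tissue, and keep adjacent sections RNase-free. Stain a few sections from injected Cre-positive and uninjected rats, image them with identical settings, and plot intensity per neuron. You want a distinct bright group, a remainder that matches uninjected tissue, and a count that barely moves when you shift the cutoff. If you get all three, use the antibody, accepting that it may miss very faint cells.

If you don't, detect the tag's mRNA by RNAscope:

1. Treat the reserved sections with hydrogen peroxide and protease.
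2. Hybridise the eGFP probe (Cat. No. 400281), which recognises Cerulean and YFP too, for 2 hours at 40°C.
3. Amplify, then develop with Fast Red or TSA Vivid 520.
4. Run a negative-control probe on matching sections. Score neurons as positive above that background's mean plus two standard deviations.
5. Report the percentage positive for tag mRNA. Either subunit gives signal, whereas a functioning channel needs both.

With either readout, score injected Cre-negative rats identically to measure leak. In mice, expect RNAscope signal in under a tenth of such neurons, but get your own figure for rats.

Will switching definitely help? It gives countable signal in mice, but it has not been shown to beat immunostaining for accuracy. The cause of the faintness is also unsettled. Neurons may make little protein, or fixation and autofluorescence may hide it, and your pilot cannot distinguish these. Order the antibody, reserve the sections, and switch to RNAscope if the stained neurons fail to separate.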